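Inflating an isolated mouse colon while recording its nerves is meant to reveal drugs that dampen pain signals. With brief inflation, blockers of the peptide substance P look useless. With long, strong inflation they reduce firing, probably because enough peptide is finally being released.

Now think of neuroblastoma cells deprived of oxygen but given glucose. Without serum, they come through largely unharmed. With serum they are injured, probably because it drives them to spend energy on making protein. In both cases, the gentler test makes something consequential look irrelevant.

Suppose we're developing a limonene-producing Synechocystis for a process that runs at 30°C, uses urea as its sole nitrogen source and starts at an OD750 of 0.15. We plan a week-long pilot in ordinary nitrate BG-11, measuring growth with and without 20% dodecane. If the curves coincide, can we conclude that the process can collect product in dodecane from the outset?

Notice that the pilot leaves out a condition of real use. Nitrate could be our brief inflation, or our serum-free dish, with dodecane as the influence that goes unnoticed. Matching curves would clear it on nitrate only, and we might underestimate its harm in production.

We have grounds for suspicion. In another cyanobacterium, Cyanothece PCC 7425, dodecane is nearly innocuous on nitrate but stunts dilute urea cultures, forfeiting more product than it catches early on. The mechanism is unknown, and our strain needs its own test.

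So repeat the pilot whenever the medium changes. Set up triplicates with immediate, 72-hour and no overlay, on 1 mM urea and on 2 mM nitrate. Express growth relative to the matching solvent-free flasks. If the urea cultures prove sensitive, give them about 72 hours' head start, and confirm that timing by total limonene recovered per litre.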